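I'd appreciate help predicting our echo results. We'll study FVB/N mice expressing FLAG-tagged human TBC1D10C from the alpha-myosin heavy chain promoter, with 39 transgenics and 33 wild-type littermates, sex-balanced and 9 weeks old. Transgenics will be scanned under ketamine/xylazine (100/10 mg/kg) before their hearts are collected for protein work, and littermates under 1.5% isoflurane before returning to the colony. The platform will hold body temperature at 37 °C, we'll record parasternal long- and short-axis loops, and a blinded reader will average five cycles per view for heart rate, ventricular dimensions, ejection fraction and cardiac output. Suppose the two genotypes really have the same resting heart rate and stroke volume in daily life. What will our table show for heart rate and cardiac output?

Every transgenic receives ketamine/xylazine and every littermate receives isoflurane, so genotype and anaesthetic cannot be separated. These drugs affect the heart very differently. Xylazine, an alpha-2 agonist, reduces sympathetic drive and increases vagal tone, typically bringing a mouse to roughly 250–350 beats per minute at this dose. Under 1.5% isoflurane, a warmed mouse usually stays at roughly 450–550.

The slower hearts will have longer to fill, so their end-diastolic dimensions may be larger, and ejection fraction may shift too. Stroke volume is unlikely to rise enough to compensate for the lower rate. With an illustrative stroke volume of 40 µL, 300 beats per minute gives 12 mL/min, whereas 500 gives 20 mL/min.

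Warming, blinding and sex balance do not remove this bias, and your large groups will only make it more statistically convincing. Nor can you adjust for it afterwards, because neither anaesthetic group contains both genotypes. Scan all the mice under the same isoflurane protocol in mixed order, and give ketamine/xylazine only afterwards if you need it for heart collection.

As planned, your table will show a heart rate roughly 30–50% lower in the transgenics and a substantially lower cardiac output, both probably highly significant. It will look like a TBC1D10C phenotype, but the anaesthetic will have caused it.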